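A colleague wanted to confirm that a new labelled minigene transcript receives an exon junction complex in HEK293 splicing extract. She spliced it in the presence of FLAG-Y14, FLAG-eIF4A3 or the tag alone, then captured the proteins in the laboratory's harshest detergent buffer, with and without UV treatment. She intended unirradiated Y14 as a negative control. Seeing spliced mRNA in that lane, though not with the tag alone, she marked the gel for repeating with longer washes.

The Y14 band is what a deposited complex should give. Her control assumes that strong detergent spares only direct or crosslinked RNA contacts. However, ATP-bound eIF4A3 closes around RNA and MAGOH–Y14 holds it closed, making an assembly that endures even 1% Empigen BB. Either bait then recovers the mRNA, and UV makes little difference. Washing until the band disappears would mean discarding real signal.

She should check what her buffer contains, then divide unirradiated reactions between mild buffer and the same buffer with 1% Empigen during binding and all washes. Mild buffer alone would not do, because it also preserves loose association of eIF4A3 with splicing complexes.

Suitable negatives are intronless RNA and spliced mRNA with a first exon of about 15 nucleotides. A stalled version of that short substrate checks stringency, since eIF4A3 should recover it only without Empigen. If these controls behave and both baits retain her mRNA in Empigen, she can conclude that the complex was deposited. She cannot conclude that Y14 itself touches RNA.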